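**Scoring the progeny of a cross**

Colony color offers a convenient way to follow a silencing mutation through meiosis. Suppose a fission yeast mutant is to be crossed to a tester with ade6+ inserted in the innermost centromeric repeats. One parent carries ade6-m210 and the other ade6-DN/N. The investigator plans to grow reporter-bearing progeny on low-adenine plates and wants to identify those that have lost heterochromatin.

Counting only white progeny may miss affected spores, because the endogenous ade6 alleles segregate too. For the outer-repeat reporter otr1R(SphI)::ade6+, read on low-adenine YES after four days at 30 °C, cells without H3K9 methylation are faint pink to nearly white with the missense allele m210 but pink with the deletion DN/N. Laboratories do not all obtain the same result, and a different insertion site needs its own check.

Begin by typing the endogenous allele in each segregant. For each allele, plate a silenced reporter strain and its clr4∆ counterpart, which lacks the H3K9 methyltransferase, beside a native ade6+ strain. Use the same insertion as in the cross. Where clr4∆ is clearly pinker than ade6+, its shade is the standard for progeny with that allele. Where it is not, accept all pale progeny as candidates.

Keep unusually white segregants as a separate group. They may have real silencing defects, but their color does not show more complete heterochromatin loss. Score each segregant against the control sharing its allele, and confirm those chosen for further work by reporter RT-qPCR.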